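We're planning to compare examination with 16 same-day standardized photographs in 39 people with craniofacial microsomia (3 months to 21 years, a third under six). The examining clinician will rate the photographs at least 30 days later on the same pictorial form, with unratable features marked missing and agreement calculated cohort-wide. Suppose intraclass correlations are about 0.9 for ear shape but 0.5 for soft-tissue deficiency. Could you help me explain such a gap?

The natural explanation is that photographs capture ear shape much better than soft-tissue bulk. An ear has distinct outlines and landmarks that can be matched to a drawing almost as easily from a picture as in person. Soft-tissue deficiency is a gradual difference in volume, which the examiner judges by touch, movement and changing viewpoint. A photograph flattens that contour and makes it hard to separate missing fat or muscle from a small underlying jaw. If most participants have only mild deficiency, the narrow spread of scores will lower the intraclass correlation further.

The young children could complicate that reading. A turned head or crying face disturbs cheek contour more than ear shape, and a pooled figure could hide poor agreement in that group. To explain the whole gap, however, about 13 children would have to drag the cohort down to 0.5 while the other 26 agreed at around 0.9. As a rough calculation, assuming similar score variation in both groups, even no agreement at all in the youngest third would leave the pooled value near 0.6. Such a complete failure is unlikely, since soft tissue is rated from a resting face, there are 16 views to choose from, and unratable features are marked missing. Age could contribute a little, but it is a poor explanation for a difference this large.

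With 39 participants, the estimate of 0.5 is imprecise, with a 95% interval of roughly 0.2 to 0.7, compared with roughly 0.8 to 0.95 for the ears. Report those intervals and the number rated for each feature. The straightforward interpretation holds: photographs are a good substitute for examination when grading ear shape, but only a moderate one for soft-tissue deficiency, which is better graded in person.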